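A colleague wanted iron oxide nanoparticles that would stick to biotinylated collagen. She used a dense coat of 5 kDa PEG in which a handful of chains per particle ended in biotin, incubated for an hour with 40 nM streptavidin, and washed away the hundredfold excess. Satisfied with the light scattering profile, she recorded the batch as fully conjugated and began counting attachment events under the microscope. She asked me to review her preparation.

The label "fully conjugated" is unsupported, because bare and loaded particles can have indistinguishable sizes. Equally long neighbouring chains hide sparse biotin and can cut association to around 10²–10³ M⁻¹s⁻¹. Her incubation may therefore have left most particles without streptavidin. She should keep the 5 kDa tether and remake the surrounding coat with 3 kDa PEG. To verify loading on this material, she should raise protein in tenfold steps until attachment plateaus, then compare each batch's initial rate with that plateau, using equal particle concentrations, a blocked blank and conditions well below the transport limit.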